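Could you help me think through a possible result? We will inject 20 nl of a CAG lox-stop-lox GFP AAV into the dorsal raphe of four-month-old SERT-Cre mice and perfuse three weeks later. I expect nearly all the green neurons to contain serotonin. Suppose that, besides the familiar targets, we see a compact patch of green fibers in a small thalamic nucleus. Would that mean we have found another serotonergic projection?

It would mean that some labeled cells project there, leaving their transmitter to be established. These vectors can express without Cre, and a few other neurons could supply a whole patch while barely affecting your cell-body count.

With injections like yours, roughly 1–10% of green axons in the medial forebrain bundle lack serotonergic staining. Leak is probably part of the reason, though some may be faintly stained serotonin axons. That range gives you no error rate for your nucleus, so test the patch directly.

Incubate thalamic sections with chicken anti-GFP (1:1,000) and rabbit anti-serotonin (1:5,000) for 48 hours at 4°C. Image confocal stacks using a 63×/1.4 objective and a pinhole of one Airy unit. Look for serotonin signal that stays with each green fiber from plane to plane, and make sure neighboring serotonin axons are stained equally deep in the section. Treat the familiar targets the same way.

If the patch contains only GFP, report it separately as unconfirmed. If its green axons carry serotonin, add it to your serotonergic map.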